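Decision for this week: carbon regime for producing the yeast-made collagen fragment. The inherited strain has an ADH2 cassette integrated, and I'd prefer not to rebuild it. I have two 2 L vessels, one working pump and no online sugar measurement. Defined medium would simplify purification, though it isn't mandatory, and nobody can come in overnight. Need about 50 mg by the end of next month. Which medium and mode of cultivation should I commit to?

Commit to a simple batch in rich medium with 2% glucose, and keep the strain. The cells consume the glucose, then induce ADH2 by themselves while growing on the ethanol they made, so you need no sugar measurement or overnight attendance. Avoid a plain glucose batch in minimal medium, where ADH2 can stay weak after the switch despite being strong in cells grown on ethanol alone.

1. Use 1% yeast extract and 2% soy peptone. Avoid animal peptone, which can contain collagen-derived peptides that confuse purification and hydroxyproline assays.
2. Inoculate 1.5 L per vessel at OD 0.2 and run at 30 °C with 1 vvm air and antifoam, stirring to keep dissolved oxygen above 30%. Buffer with 100 mM potassium phosphate at pH 6, leaving the pump free.
3. Expect glucose to run out at around 12 to 18 hours, which you can confirm with glucose test strips. Inoculating in late afternoon puts the switch near the next morning.
4. Leave one vessel as a plain batch. Give the other 10 g/L ethanol on each of the next two days once the glucose has gone, to see whether extending production pays.
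5. Sample at 24, 48 and 72 hours, and blot both cells and supernatant. Harvest when intact product peaks, and keep everything cold with protease inhibitors. Collagen fragments often run larger than their true size and stain weakly.

Purify some of that first run straight away, because recovered yield decides the schedule. At 50% recovery, you need about 35 mg/L from one pair of vessels, or about 11 mg/L over three rounds.

If you're well below that, move to a glucose-limited fed-batch in one vessel, starting after the ethanol is consumed and feeding conservatively, for a growth rate near 0.05 per hour. That gives much more biomass while keeping ADH2 derepressed. I'd switch to defined medium only if the product is secreted and medium components defeat your capture step. In that case, grow on ethanol or feed it, and check the yield in flasks first. If you see clipping, drop to 25 °C after growth and harvest earlier.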